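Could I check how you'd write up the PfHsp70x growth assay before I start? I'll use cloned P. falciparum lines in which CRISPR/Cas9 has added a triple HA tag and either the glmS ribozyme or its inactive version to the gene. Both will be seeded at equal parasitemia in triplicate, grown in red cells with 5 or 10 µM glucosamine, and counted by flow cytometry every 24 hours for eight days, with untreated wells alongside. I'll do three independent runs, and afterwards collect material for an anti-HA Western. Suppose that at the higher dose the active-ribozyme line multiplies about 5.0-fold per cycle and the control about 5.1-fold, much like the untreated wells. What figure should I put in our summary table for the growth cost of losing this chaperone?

I wouldn't enter a figure, because that result wouldn't measure the cost of losing the chaperone. Comparing 5.0 with 5.1 gives about 2% per cycle, probably within noise, but how much protein would actually be gone? The glmS system normally needs millimolar glucosamine, so 5 or 10 µM is roughly a thousandfold too low. I'd expect nearly normal PfHsp70x levels and matching growth whether or not it matters.

Check whether you meant mM, then titrate both lines over roughly 1 to 10 mM and run the anti-HA Western first. Even a strong knockdown can leave enough chaperone to work, so report growth alongside percentage depletion. Measuring complete loss needs a knockout.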